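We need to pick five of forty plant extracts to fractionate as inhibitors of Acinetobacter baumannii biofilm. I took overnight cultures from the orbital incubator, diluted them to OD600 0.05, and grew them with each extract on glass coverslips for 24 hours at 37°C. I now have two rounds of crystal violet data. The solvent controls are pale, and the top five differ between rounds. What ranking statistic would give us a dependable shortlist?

Hold off on ranking until the controls are stronger. Percent inhibition divides by the control signal, so pale controls magnify noise whichever statistic you choose. The first change to make is to stop shaking the starters. Cells from a static culture go on to build much more biofilm on glass, and equalizing OD does not remove that difference.

1. Put fresh colonies into low-salt LB, which contains 1% tryptone, 0.5% yeast extract and 0.5% NaCl. Leave at least three independent cultures motionless at 37°C for about 24 hours. For this first run, also shake three matching cultures.
2. Mix the static cultures only at harvest. Read each OD600 and promptly dilute to 0.05 in fresh medium, using starter volume = 0.05 × final volume / measured OD. Do not insert a shaken subculture, which could cancel the benefit.
3. Stand 18 mm coverslips vertically in a 12-well plate with 3 mL per well, including sterile blanks. Incubate for 24 hours at 37°C.
4. Dry the coverslips, stain for 20 minutes in 0.04% crystal violet, wash, extract in 33% acetic acid, and read at 600 nm.
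5. Subtract the blanks and divide the static mean by the shaken mean. You need your own estimate because the size of the improvement is poorly established. Confirm that scatter is small beside the inhibition you hope to detect.
6. Rescreen the extracts with static starters of constant vessel, volume and age, and record those conditions. Use three independent cultures, each with its own solvent controls.
7. Calculate inhibition as 100 × (1 − extract / control) from blank-corrected readings, and rank the means with their uncertainty shown.

Leave the two earlier rounds out, since treatments are comparable only within one starter condition. Before fractionating, measure growth with your leading extracts, because less stain could also reflect growth inhibition.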